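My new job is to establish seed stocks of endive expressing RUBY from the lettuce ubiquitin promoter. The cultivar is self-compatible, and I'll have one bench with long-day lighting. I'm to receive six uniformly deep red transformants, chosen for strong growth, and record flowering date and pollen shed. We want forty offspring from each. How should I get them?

Everything I'm recording comes before the outcome we need. Losses after the last observation are invisible, so I'd be liable to overrate my chances. Mosquitoes kept hot can carry malaria cysts in the gut without parasites ever reaching the salivary glands. Pollen shed could be my gut count, and I might discover empty heads only when flowering is over.

Deep red lettuce with this promoter driving RUBY manages only about 0–50 selfed seeds despite vigour and yellow pollen, probably through male sterility. Endive may differ, so I'll test it. I'll sow wild type in batches, apply its pollen to tagged heads from the first flower, and leave others to self. If only crossed heads fill well, I'll keep crossing and request a weaker cassette for future lines.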